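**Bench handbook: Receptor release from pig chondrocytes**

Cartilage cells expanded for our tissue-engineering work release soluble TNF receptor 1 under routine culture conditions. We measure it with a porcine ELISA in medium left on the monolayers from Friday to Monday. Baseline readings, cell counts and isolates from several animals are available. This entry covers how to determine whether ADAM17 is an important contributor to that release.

The customary test is to add BB-94 or GM6001 and dismiss ADAM17 if release continues, but that can give a false negative. Over days of basal shedding, even generous daily doses can leave an ADAM17-dependent process mostly intact. Base the verdict on knockdown.

1. **Choose at least two independent lentiviral shRNAs against pig ADAM17.** Agreement guards against off-target effects, and stable expression outlasts siRNA. Add untransduced, empty-vector and non-targeting cultures to reveal effects of the procedure.
2. **Transduce with magnet assistance, starting at one infectious unit per cell.** After 48 hours, apply puromycin for 48 hours, then rest the cells for 48 hours. Check the starting dose of about 1.2 µg/ml by kill curve, because sensitivity varies.
3. **Blot when collection opens and closes.** Depletion must hold throughout, and nearby nonspecific bands can confuse the reading.
4. **Run the ELISA on fresh medium conditioned for 72 hours.** Lysates and surface staining can miss reduced shedding. Cover at least two animals and three biological replicates to capture variation.
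5. **Calculate 1 − (knockdown ÷ non-targeting control) using per-cell values.** Otherwise, cell loss could pass for inhibition.
6. **Compare separate TIMP-1, TIMP-2 and TIMP-3 adenoviruses with empty virus.** An effect limited to TIMP-3 fits ADAM17, but is only supportive because TIMP-3 inhibits other proteases too.
7. **Titrate the dose and assay caspase-3.** TIMP-3 can cause apoptosis within 48–72 hours, possibly more readily after knockdown.
8. **Keep ADAM17 if both shRNAs cut release.** That shows dependence, although cleavage could be indirect. Discard it as a major contributor only if thorough depletion changes nothing and the confidence interval excludes an important reduction. Repeat weak or discordant knockdowns, which are inconclusive.
9. **Include wells given 10 µM BB-94 daily.** The drugs' shortfall is unexplained and known only from one human cell type and substrate, with drug activity unverified, so its size in chondrocytes needs checking.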